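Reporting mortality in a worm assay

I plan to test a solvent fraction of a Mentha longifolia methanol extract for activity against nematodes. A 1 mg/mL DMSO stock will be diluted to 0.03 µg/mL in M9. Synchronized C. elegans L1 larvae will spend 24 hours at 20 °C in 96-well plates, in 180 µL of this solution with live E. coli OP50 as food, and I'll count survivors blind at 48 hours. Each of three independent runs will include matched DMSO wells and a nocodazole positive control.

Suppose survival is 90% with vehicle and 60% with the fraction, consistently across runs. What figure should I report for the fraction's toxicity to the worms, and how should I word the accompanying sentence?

Mortality is 40% with the fraction, but 10% of the worms die with vehicle alone, so the raw figure overstates the effect. Subtracting gives 30 percentage points of excess mortality. The usual toxicity figure expresses that excess as a share of the worms that would otherwise have survived, which is Abbott's correction: (90 − 60) / 90 × 100 = 33%.

Since the food is alive, could the fraction be harming the OP50 and starving the worms? It would have to remove most of their food at just 30 ng/mL, far below the concentrations at which plant fractions usually inhibit bacteria. Even then, unfed L1 larvae arrest and survive for well over 48 hours, so starvation would not explain these deaths. The DMSO is only 0.003% and is matched in the controls. With blind counts and agreement across three runs, you can attribute the extra deaths to treatment with the fraction.

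Calculate the correction for each run against its own vehicle wells, then give the mean and standard deviation with n = 3. Include the raw survival values, the number of worms scored and the nocodazole result alongside it.

Report **33% corrected mortality**, worded like this:

"Exposure of C. elegans L1 larvae to the Mentha longifolia fraction (0.03 µg/mL for 24 hours at 20 °C, with live E. coli OP50) reduced survival at 48 hours from 90% in vehicle controls to 60%, giving an Abbott-corrected mortality of 33% across three independent experiments."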